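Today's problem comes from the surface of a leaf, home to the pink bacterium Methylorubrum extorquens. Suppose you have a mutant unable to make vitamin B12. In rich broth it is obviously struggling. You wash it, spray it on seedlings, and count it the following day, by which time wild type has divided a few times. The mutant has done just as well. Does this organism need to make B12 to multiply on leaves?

You can't tell yet. Think about where those cells spent the previous night. Broth can contain B12, bacteria take it up, and your wash doesn't reach inside them. Since the vitamin acts catalytically, daughters go on using their share. Cells holding sixteen times the minimum can manage about four doublings with no new supply. In general, it's the base-two logarithm of starting content divided by minimum content.

You will object that they were struggling in broth. Yes, but a leaf makes different demands. What was too little in the flask may be plenty on the plant.

So the move to remember is to run down the reserve before the assay. Begin by seeing whether the mutant needs B12 in defined medium. If so, you can't simply omit it, or you'll have nothing to spray. Try a range of concentrations and take one that holds back yield while leaving the cells alive.

Next, prepare four cultures in that medium: each strain with scarce B12 and each with abundant B12. The abundant pair shows what changing medium does by itself. Apply each to leaves with and without extra vitamin. Work out that dose independently, because it could be far larger.

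Take your baseline after attachment. Depleted cells may stick badly, and you should record that as its own outcome. Doublings are log2(final count/baseline count). Keep sampling for more generations, looking for a late plateau.

Now interpret. If just the depleted mutant fails and B12 revives it, inherited vitamin probably disguised the requirement. If B12 doesn't help, think of starvation damage, poor delivery, or an intermediate with another job. Comparing early and late pathway mutants addresses that last idea. If depleted cells keep pace for many generations, the step is dispensable on leaves, and you can ask why.

The support for all this is indirect and comes from another bacterium and cofactor, which is why you run the controls yourself.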